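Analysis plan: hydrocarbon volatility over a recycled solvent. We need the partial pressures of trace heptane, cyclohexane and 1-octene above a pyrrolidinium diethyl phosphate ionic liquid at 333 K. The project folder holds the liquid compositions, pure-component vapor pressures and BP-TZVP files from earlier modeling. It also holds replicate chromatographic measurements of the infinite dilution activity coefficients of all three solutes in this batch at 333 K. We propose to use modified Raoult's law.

The choice of computational level would matter if the activity coefficients, γ∞, had to come from COSMO-RS. For hydrocarbons in such liquids, inexpensive BP-SVP-AM1 tends to come closest while running low, BP-TZVP runs lower, and BP-TZVPD-FINE overshoots alkanes about tenfold despite suiting alcohols, ketones and ethers. Experience differs among laboratories, so anyone adding predicted solutes should check all three levels against measurements for that family.

Here, every required coefficient has been measured in the same liquid at the working temperature. No prediction enters the calculation, and we will proceed as proposed.

1. We will average the replicates for each solute and express compositions on the experimental basis, counting each ion pair once.
2. We will calculate p = xγ∞Psat, where x is the solute mole fraction and Psat is its pure vapor pressure at 333 K.
3. We will combine the independent relative uncertainties of those three inputs in quadrature and report each pressure with its uncertainty.

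No new quantum chemical calculations are needed.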